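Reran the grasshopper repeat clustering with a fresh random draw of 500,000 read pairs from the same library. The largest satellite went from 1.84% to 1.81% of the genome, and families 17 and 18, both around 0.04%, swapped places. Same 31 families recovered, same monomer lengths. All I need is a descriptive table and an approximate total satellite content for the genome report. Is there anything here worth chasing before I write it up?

No, there's nothing to chase, so go ahead and write it up. A shift from 1.84% to 1.81% is about what you'd expect from drawing a different 500,000 read pairs. Families at 0.04% are represented by only around 200 pairs each, giving sampling noise of roughly 7% of their abundance, so neighbours can easily swap ranks. Recovering the same 31 families with the same monomer lengths shows that the description is stable at this depth.

Use one run for the table and keep its family numbering. List monomer length, AT content and genome percentage, with two decimal places for most families, then sum the unrounded values and give the total as an approximate figure. In the methods, state the software version, settings, number of reads analysed and abundance cutoff, and mention that a second random subsample recovered the same families at closely similar abundances.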